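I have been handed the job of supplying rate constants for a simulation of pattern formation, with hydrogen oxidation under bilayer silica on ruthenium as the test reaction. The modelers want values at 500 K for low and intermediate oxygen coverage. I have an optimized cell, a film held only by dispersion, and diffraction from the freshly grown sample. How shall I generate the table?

Nothing here tells me where this easily displaced layer sits once chemistry starts. Whenever a geometry is undetermined, the optimizer's settings decide it, and downstream users receive that decision as though it were data.

Whether my silica slides can alter the water formation barrier by about 0.7 eV, probably through ring alignment. Pinning slows that step but hastens escape, so a single table might produce patterns that reflect my settings.

I will therefore deliver two tables. One comes from fully relaxed pathways, and the other from pathways with film x and y fixed at the start and z free. Both will cover hydrogen entry and water escape through each layer. I will convert barriers with k = (k_BT/h) exp(−ΔG‡/k_BT), adding site area and pressure factors, and ask the modelers to run each table separately and trust only the behavior common to both.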